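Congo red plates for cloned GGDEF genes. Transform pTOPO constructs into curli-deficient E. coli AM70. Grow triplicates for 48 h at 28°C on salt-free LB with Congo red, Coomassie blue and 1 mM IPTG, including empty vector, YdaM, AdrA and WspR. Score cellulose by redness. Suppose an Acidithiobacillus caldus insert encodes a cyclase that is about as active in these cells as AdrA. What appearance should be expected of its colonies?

Imagine that our controls look right, yet we score this active cyclase as negative. Working backwards, colour needs dye bound to cellulose, cellulose needs active BcsA synthase, and BcsA needs cyclic di-GMP. A red AdrA control beside a pale empty vector vouches for the dye, the growth conditions and the host's cellulose machinery. What it can't show is whether the foreign enzyme's product reaches BcsA.

That is a fair concern, because some cyclases act locally through particular partners, and an Acidithiobacillus protein may have none in E. coli. But local signalling matters most at native expression levels, when the shared pool is low. We are inducing from a multicopy plasmid, and the product is the same diffusible molecule whichever enzyme makes it. To get a false negative, nearly all of an AdrA-sized output would have to be degraded or trapped before reaching the synthase, which is unlikely. WspR helps us here, since it comes from Pseudomonas, and its redness would show that a foreign cyclase can drive this reporter.

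The other step our controls can't see is whether the insert is expressed and folds properly. That could matter for an unknown clone, but we have supposed AdrA-like activity in these very cells, so that hurdle is already cleared.

Could losing curli remove the colour? Curli do bind Congo red strongly, but cellulose binds it independently. Their absence lowers the background and changes the shade and texture. It may also leave YdaM, which acts mainly through the CsgD and curli pathway, looking weak, so AdrA is our better benchmark.

We should expect red to pinkish-red colonies after 48 h, broadly like the AdrA control and clearly darker than the pale empty vector. They may be somewhat dry or wrinkled, but need not show the full dark, rough appearance of cells making both curli and cellulose.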